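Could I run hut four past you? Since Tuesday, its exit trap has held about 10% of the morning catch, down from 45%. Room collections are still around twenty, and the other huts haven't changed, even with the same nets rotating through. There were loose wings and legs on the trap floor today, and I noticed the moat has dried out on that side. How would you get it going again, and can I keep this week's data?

Ants are almost certainly crossing the dry moat and eating the trap catch. Clean and refill it, repair any leak, and clear anything bridging it. Wash the trap and remove ants or spiders already inside, without insecticide.

Then leave 20 dead mosquitoes in the trap and 20 on the room floor overnight. If virtually all remain intact, resume. If not, look for a nest inside, or gaps admitting geckos. Should catches stay low without scavenging, check the mesh and funnel fit.

Keep the other huts' data, but exclude hut four from the main analysis from Tuesday until it passes, since missing mosquitoes bias mortality and feeding rates as well as exiting. Retain those records, flagged, and repeat the affected net and sleeper combinations at the end.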